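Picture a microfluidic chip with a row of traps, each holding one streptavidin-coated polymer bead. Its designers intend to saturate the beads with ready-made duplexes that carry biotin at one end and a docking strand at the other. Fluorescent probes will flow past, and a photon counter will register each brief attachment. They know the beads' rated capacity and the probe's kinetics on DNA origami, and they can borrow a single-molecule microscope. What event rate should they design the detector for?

Count sites on those beads before specifying the detector. Dynabeads MyOne Streptavidin C1, saturated with linker and hybridized afterwards, show about a thousandth of rated capacity by DNA-PAINT, which images brief probe attachments. Whether ready-made duplexes escape this is an open question. If they don't, your detector will mostly sit idle.

So film whole beads, merge consecutive detections into events and subtract a noncomplementary control. Simulate binding with the origami kinetics until the site number reproduces those events. If it approaches capacity, use capacity. Otherwise, design for that count × the same on-rate × probe concentration.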